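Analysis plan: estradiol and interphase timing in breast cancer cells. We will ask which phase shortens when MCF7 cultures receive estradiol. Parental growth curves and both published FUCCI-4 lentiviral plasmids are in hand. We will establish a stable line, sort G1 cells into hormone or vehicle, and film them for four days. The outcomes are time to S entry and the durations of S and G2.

Phases will be assigned from Cdt1, Geminin and SLBP alone, and H1-Maroon1 will be deleted before packaging. Retaining it could distort timing, because its stable expression can impair U2OS proliferation. Harm in MCF7 is unproven, but our outcomes do not require this marker. We will check the finished line against the parental growth curves.

The G1 gate will take Geminin-low cells with modest Cdt1 and moderate SLBP. Cells brightest for both will be excluded, since many are quiescent or senescent and would inflate time to S entry. Parallel Ki67 and p21 staining will locate that boundary.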